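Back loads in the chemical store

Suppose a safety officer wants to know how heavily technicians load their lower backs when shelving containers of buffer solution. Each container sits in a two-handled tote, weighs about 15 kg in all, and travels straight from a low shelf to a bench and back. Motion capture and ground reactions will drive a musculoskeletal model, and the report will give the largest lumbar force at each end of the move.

Both requested values fall where the tote is leaving or meeting a surface. There, in symmetric box lifts, hand forces calculated from mass displace lumbar peaks in time and exaggerate most by up to about a quarter. Low-shelf pickup can escape this. Because laboratories get differing results, check your own setup by plotting the artificial vertical force that balances the pelvis. Any spinal peak at which it exceeds 5% of peak net external force is unverified. The officer should drive the model with forces measured at the handles, reserving the calculation for mid-lift.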